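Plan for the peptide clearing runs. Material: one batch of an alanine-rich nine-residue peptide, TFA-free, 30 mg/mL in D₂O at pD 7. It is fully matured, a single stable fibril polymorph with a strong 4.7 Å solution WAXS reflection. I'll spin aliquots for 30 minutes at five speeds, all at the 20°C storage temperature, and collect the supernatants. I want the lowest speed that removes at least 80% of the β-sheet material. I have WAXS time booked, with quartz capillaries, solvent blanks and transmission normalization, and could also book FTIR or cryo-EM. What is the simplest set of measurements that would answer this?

What I need is a ratio, the β-sheet left in each supernatant over the β-sheet in the unspun suspension. The background-subtracted area of the 4.7 Å reflection should give me that, provided the signal per unit of sheet stays the same after spinning.

Could the spin select a structurally different population? With several polymorphs or a sample still assembling, I would worry about that, but this is one mature, stable form held at its storage temperature. Pelleting fibrils leaves the dissolved peptide concentration essentially unchanged, so there is little drive for new growth or dissolution. The supernatants will be enriched in shorter fibrils, yet even a 50 nm fragment contains about a hundred strand repeats. Any modest broadening is handled by integrating the peak.

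Sensitivity also looks adequate. My threshold is a fifth of an already strong reflection, corresponding to at most 6 mg/mL of fibrillar peptide, and I don't need to quantify traces below that. The D₂O background is large, but it is broad and peaks at higher q, and I have blanks and transmission normalization. Dissolved peptide adds only diffuse scattering that a local baseline will absorb. Alignment during capillary loading could distort the ratio, particularly in the unspun sample, but it would show as arcs in the images I am already collecting, and nothing so far suggests it.

Would the other instruments change my choice of speed? FTIR would work nicely in D₂O without TFA, but it would measure the same depletion again and add band fitting. Cryo-EM would show what the survivors look like, while blotting and uneven sampling make it a poor measure of their mass.

I'm confident WAXS alone will do. I'll measure the unspun suspension, the five supernatants and the solvent blank, keeping the capillary path length matched, and integrate the azimuthally averaged reflection identically throughout. The answer is the lowest speed whose peak area is no more than 20% of the unspun value. I won't book FTIR or cryo-EM.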